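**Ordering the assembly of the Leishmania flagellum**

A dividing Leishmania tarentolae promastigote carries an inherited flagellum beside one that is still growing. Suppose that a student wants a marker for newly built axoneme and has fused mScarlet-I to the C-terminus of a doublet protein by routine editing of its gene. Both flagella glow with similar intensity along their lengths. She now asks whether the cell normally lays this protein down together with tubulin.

Her images establish that the fusion can enter a growing axoneme. Extending that claim to the natural protein requires a second kind of evidence. Trypanosomatids control expression largely after transcription, often through the 3′ untranslated region that routine C-terminal tagging replaces. A tag can also change a protein's contacts. In Trypanosoma brucei, C-terminal tagging can spread a late protein over both flagella while leaving it properly axonemal. The mechanism is untested, and the effect does not necessarily carry over between species, so she must check in her own.

She should place the same fluorophore at the N-terminus in a separate line, preserving the downstream untranslated region. In cells where the new flagellum is clearly the shorter, she then calculates:

R = (new signal ÷ new length) ÷ (old signal ÷ old length).

Signals are corrected for background, and each line gets its own plot of R against new length. Agreement near one supports deposition during growth. A low R confined to the N-terminal line points to hidden late addition, which antibody staining of untagged promastigotes can test.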